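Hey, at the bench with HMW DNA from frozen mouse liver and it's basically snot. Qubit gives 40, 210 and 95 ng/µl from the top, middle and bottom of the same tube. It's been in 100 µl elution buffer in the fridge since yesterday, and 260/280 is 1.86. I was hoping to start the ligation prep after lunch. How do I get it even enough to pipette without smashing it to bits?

Dilute it, warm it and mix it slowly with a wide-bore tip. It most likely just hasn't finished dissolving, which is normal for HMW DNA after one cold night. Your 260/280 is fine, and this afternoon is realistic.

- Add 100 µl of the same elution buffer. Your readings suggest very roughly 10 µg in total, so you should land near 50 to 60 ng/µl, though a gel clump could be hiding more.
- Warm it at 50 °C for 10 to 15 minutes, then hold it at 37 °C for an hour or two, flicking gently now and then.
- Every 20 to 30 minutes, draw the whole volume up and down five to ten times with a wide-bore P200 tip, taking a few seconds per stroke. A tip cut with a clean blade will do. Don't vortex.
- Let it cool and repeat the three Qubit readings. Agreement within about 20% is good enough.

Tiny aliquots of stringy DNA read badly, so take 5 µl from each position into 45 µl of buffer, vortex those hard, and measure with the HS assay, multiplying by ten. Shearing the aliquots costs you nothing in the library.

If it's still ropey after lunch, add another 50 to 100 µl and give it five slow passes with an ordinary P200 tip. You'll lose some of the very longest molecules, but a ligation prep tolerates that well and often yields better. Stay above about 25 ng/µl so that 1 µg fits the usual Nanopore input of roughly 48 µl.

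If it looks milky, suspect liver glycogen. Spin at about 12,000 g for five minutes to remove anything insoluble and remeasure the supernatant, though persistent haze needs a cleanup. If it's clear but still uneven and maximum read length matters, leave it at room temperature overnight and start in the morning.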